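Two-colour reporter assays are meant to count the viral genomes that start replicating in a plant cell. Assuming that both colours contribute equally, when they don't, makes the scarcity of doubly coloured cells look like a small founding number.

Perfusion MRI has a related weakness. Treating the fluid around the brain as silent credits its signal to grey matter, overstating blood flow. Both analyses charge an untested assumption to the quantity of interest.

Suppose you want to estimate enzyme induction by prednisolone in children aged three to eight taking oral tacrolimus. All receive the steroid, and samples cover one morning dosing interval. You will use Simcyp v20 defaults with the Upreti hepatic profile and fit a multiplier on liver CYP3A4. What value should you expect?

Your untested assumption is gut activity, and the multiplier pays for it. Tacrolimus exposure varies almost inversely with intestinal activity, so any shortfall there raises the multiplier. It could well exceed one without any induction.

The reason is that v20 supplies Upreti with no intestinal ontogeny, while Salem gets a maturing curve. Default Upreti can overshoot AUC about twofold, especially in younger children, and extending Upreti to the gut can largely close the gap. Evidence is sparse and varies between labs, so check it yourself. Set the gut curve explicitly to maturing, flat and Upreti in turn, with CYP3A5 ontogeny fixed, and refit each time. Report all three multipliers, and make no induction claim if any is compatible with one.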